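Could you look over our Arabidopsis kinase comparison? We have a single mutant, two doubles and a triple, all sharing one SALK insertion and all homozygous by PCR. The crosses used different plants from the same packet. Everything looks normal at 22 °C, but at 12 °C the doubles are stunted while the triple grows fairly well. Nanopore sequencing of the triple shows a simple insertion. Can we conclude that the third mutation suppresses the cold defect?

Most people would let the triple's sequence stand for all four lines. However, one homozygous packet can contain different rearrangements beside the insertion, invisible to your PCR and at 22 °C. Your doubles may carry one that the triple lacks.

Get long reads from each line's experimental generation and assemble the locus separately. Plot depth over the genome-wide median for several hundred kilobases either side. Ratios near 1.5 or 2 suggest a heterozygous or homozygous duplication. Before claiming suppression, rebuild the comparison with an independent allele of the shared gene.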